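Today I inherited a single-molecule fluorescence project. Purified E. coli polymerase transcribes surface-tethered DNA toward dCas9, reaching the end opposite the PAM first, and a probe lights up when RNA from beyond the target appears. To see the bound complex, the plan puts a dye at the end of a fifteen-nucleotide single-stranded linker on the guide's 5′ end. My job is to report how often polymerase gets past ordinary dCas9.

That linker worries me, because it sits exactly where eviction starts. The advancing polymerase reanneals the DNA and pushes the guide off from its 5′ end. Unpaired RNA there makes passage easier, probably by giving strand separation a start. I would likely overestimate passage through ordinary dCas9, however well the labelled complex binds.

I will move the dye to the protein and use an unextended guide. Since the tail effect has little evidence behind it and no established length dependence, I will also test the linker without dye. A third guide will carry a six-nucleotide inverted repeat that pairs with the displaced DNA strand. That pairing bridges the bubble, so this extension should strengthen the block.

For each guide, I will divide passages by encounters in which polymerase restarted and dCas9 was still present. Controls without transcription will measure bleaching and spontaneous loss. Losing dCas9 without making downstream RNA will not count as passage. Chase time and GreB stay fixed, and a reversed target should give almost no read-through.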